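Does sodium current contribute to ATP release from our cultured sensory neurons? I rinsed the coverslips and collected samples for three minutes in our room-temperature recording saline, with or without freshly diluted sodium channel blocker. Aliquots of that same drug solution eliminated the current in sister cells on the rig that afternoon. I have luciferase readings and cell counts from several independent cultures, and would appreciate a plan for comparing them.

Your readings reflect ATP that accumulated while the neurons sat briefly in the solution you tested on the rig. Block needs rechecking when a saline dose is carried into culture medium, where potency can fall within minutes even without serum. Your drug stayed in recording saline, so proceed with the ordinary comparison. Convert luminescence to ATP using standards, divide by cell count, and estimate the paired difference across cultures with a confidence interval. A decrease supports a contribution from sodium current, while a tight interval around zero argues against a substantial one.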